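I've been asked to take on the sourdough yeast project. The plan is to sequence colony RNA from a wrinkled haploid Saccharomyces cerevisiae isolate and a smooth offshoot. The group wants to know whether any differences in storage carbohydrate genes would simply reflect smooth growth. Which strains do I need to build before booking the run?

My instinct is flo11Δ, but alone it could inflate the role of smoothness. In F45 it shifts expression much more than cis3Δ, which is also smooth. That may hold for our isolate, so I'll check.

I'll grow both deletions beside the parent and run replicated RT-qPCR on FLO11, TEC1, MGA1, FLO10 and the storage genes. That won't explain any difference, but it will show whether my choice matters. If cis3Δ stays wrinkled or loses most FLO11 expression, I'll find another control. If it's smooth and nearer the parent, I'll sequence both and start from the cis3Δ estimate.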